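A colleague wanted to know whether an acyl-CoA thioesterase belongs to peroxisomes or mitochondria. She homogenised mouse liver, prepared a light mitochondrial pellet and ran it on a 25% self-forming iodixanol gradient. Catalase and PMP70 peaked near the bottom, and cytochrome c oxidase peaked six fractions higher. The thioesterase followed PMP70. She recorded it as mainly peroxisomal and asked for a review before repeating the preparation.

Most people would match the enzyme's peak to the nearest marker, and here that is the right approach.

It becomes unreliable when both organelles band at similar densities, as can happen with cultured human cell lysates on 8–18% iodixanol. In that case, gentle lysis followed by nine progressively harder spins can distinguish their profiles better, probably because mitochondria are larger. That alternative has its own weak pairs: peroxisome/ER, ER/plasma membrane and lysosome/mitochondrion.

Her markers, however, peak six fractions apart. This is the expected behaviour of prepelleted mouse liver on a denser gradient, with peroxisomes banding denser. There is no overlap to remedy, and she should keep her protocol.

For each repeat, she should blot equal volumes of every fraction, divide each band by that protein's total signal, and compare the enzyme with the markers, including a routine ER marker. Iodixanol results are mixed across laboratories, so both organelles should be checked on every new gradient. If the enzyme keeps following PMP70, her assignment stands.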